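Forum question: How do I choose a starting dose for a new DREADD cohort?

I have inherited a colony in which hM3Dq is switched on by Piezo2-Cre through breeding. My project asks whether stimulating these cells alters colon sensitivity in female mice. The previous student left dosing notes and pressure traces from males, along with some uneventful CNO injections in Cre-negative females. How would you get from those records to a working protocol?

Best answer: Most people would start with the male dose and titrate downward, then try the intrathecal route if trouble appeared. Neither has worked in these females. Standard doses are lethal, anything above about 0.01 mg/kg can impair breathing, and spinal delivery produces dyspnea too. Records from males and Cre-negative females cannot establish safety.

Instead, put the receptor only in neurons supplying the colon. Begin with Piezo2-Cre mice that did not inherit hM3Dq. Add roughly 5 µL of retrograde hSyn-DIO-hM3Dq-mCherry AAV to 20 µL of saline, and inject the colon's muscle layer at four points spanning 1 cm, about 3 cm from the anus. Allow two months, then measure before and one to two hours after 2 mg/kg intraperitoneal CNO. Observe the first animals carefully, and look for mCherry in T13–L2 and L6 but not L4.

Run males alongside to show that the preparation works, and analyze each sex separately. A flat female response may be real biology, although the available evidence is too thin to exclude modest effects.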